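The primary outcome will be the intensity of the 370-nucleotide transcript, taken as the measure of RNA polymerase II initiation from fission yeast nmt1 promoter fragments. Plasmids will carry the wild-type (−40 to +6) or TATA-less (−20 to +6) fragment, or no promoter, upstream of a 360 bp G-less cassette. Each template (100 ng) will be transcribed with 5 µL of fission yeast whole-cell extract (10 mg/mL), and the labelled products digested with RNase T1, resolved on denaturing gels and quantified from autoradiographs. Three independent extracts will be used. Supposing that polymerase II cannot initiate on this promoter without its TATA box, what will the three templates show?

Let's imagine we get a misleading band while the promoterless lane looks clean. Something would have to initiate specifically on the inserted fragment, and the extract does contain polymerases I and III, and possibly the mitochondrial enzyme. Our label cannot tell them apart. However, each needs its own promoter elements, and there is little reason for this 26 bp TATA-less fragment to supply them. For it to rival the wild-type signal would take an unlikely coincidence. We can confirm the enzyme with α-amanitin at a dose that inhibits fission yeast polymerase II.

We should also consider transcription starting elsewhere on the plasmid. If GTP is available, a polymerase can read through the cassette, and RNase T1 will trim that RNA to nearly our expected size. But all three plasmids share the backbone and cassette, so the promoterless lane measures this background, and it could not easily fool us unnoticed.

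We therefore expect a clear 370-nucleotide band from the wild-type template, and little or none from either the TATA-less or promoterless template. Any faint read-through band should be about equal in those two lanes. The TATA-less signal should sit at promoterless background in all three extracts.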